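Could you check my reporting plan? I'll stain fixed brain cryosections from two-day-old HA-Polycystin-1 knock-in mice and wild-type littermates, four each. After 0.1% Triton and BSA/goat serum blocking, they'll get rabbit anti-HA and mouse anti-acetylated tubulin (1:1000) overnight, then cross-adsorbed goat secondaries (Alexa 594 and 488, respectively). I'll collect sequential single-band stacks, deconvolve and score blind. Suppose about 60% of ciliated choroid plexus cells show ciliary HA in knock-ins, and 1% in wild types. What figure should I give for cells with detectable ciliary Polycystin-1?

The first thing I wonder about is the acetylated tubulin, because it is very bright and sits in exactly the structure you are scoring. If its signal leaked into the 594 channel, or the anti-rabbit secondary recognised the mouse primary, cilia could appear HA-positive without containing any tagged protein.

That would require the artefact to survive sequential acquisition with single-band filters, well-separated dyes and cross-adsorbed secondaries, which is already unlikely. More decisively, it would appear in the wild-type littermates. Their cilia have the same tubulin stain, see the same antibodies and go through the same imaging and deconvolution, yet only 1% score positive under blind assessment. That figure captures bleed-through, cross-reaction and nonspecific anti-HA binding together. For the counterstain to explain 60% in knock-ins, their cilia would have to stain far more intensely for tubulin, and there is no good reason to expect that from an HA tag on Polycystin-1. So I am satisfied that the signal depends on the tag.

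Does the background need subtracting? Correcting for a 1% false-positive rate gives (60 − 1)/(100 − 1), or about 59.6%. That adjustment will be smaller than the variation among your mice, so it is clearer to give both observed values. Calculate the percentage for each animal, then present the mean and spread with four mice per genotype, along with the number of cells scored. Your denominator is ciliated choroid plexus cells, and the word "detectable" appropriately allows for protein below the staining threshold.

I would report that about 60% of ciliated choroid plexus cells had detectable ciliary HA-Polycystin-1 in two-day-old knock-in mice, compared with 1% scoring positive in wild-type littermates.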